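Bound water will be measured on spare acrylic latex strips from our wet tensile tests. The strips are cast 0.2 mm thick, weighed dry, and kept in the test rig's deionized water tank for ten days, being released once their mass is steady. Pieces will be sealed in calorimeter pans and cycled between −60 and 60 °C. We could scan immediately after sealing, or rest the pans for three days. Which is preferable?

Scanning just after loading resembles the mistake of judging a response before it has had time to develop. Neurons in thick, cool tissue slices can seem resistant to a blocker after a short exposure, probably partly because it is still seeping in. Similarly, dry latex that first meets water in the pan can lack its freezing bound water peak and give a low bound total.

This error depends on uptake being unfinished. Your strips arrive with over a week's immersion and a steady mass, which are the conditions under which prompt scanning works. Resting the pans adds nothing, so proceed as follows.

1. Weigh the wet strip, seal a weighed piece hermetically, and calculate its dry mass from the strip's wet-to-dry ratio.
2. Start immediately, heating, cooling and heating at 5 °C/min.
3. On the next cooling, integrate free water near −20 °C and freezing bound water between −40 and −50 °C.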